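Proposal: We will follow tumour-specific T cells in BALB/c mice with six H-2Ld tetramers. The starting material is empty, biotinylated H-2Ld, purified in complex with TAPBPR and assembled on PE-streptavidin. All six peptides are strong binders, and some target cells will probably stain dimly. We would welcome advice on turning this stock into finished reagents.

Review: Each peptide must displace a partner that is holding its binding site open. Such a partner can weaken the newcomer's grip and delay its own departure, and no wash removes it until it lets go.

Here that partner is TAPBPR, so a hurried preparation could miss your dimmest cells. For H-2Ld this is only a suspicion, but on H-2Dd even a high-affinity peptide leaves TAPBPR attached after an hour, despite exhaustive washing. Half-maximal staining then takes about 2.5 times more tetramer.

Start with a tenfold molar excess of peptide over monomer, overnight at 4 °C. Block with biotin, then wash each specificity with about 1,000 volumes of PBS on a 100 kDa filter. Run the retained material on SDS-PAGE beside a no-peptide control, and accept it only when the TAPBPR band at 45–50 kDa has gone.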